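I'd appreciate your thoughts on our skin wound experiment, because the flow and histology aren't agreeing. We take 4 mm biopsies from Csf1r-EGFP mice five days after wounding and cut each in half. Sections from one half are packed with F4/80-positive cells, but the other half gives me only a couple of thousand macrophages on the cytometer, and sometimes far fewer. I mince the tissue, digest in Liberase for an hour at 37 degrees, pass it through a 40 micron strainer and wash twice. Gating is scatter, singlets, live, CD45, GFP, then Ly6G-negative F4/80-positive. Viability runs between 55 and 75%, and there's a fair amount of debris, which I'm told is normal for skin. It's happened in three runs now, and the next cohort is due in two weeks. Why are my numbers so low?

Most likely the macrophages are staying in undigested tissue on the strainer or dying during preparation. Half a 4 mm biopsy is also very little material. In order, I'd check these:

- Release may be incomplete. Mince below 1 mm and try 0.25 mg/ml Liberase TM with 0.1 mg/ml DNase I in serum-free RPMI, shaking for 60 to 90 minutes. Triturate, press through a 70 micron strainer and rinse well.
- Cells may be dying or sticking. Quench with cold buffer containing 2% serum and 2 mM EDTA, use polypropylene tubes and wash once at 400 g.
- Your gates may exclude them, as wound macrophages are large and autofluorescent. Plot GFP against CD45 on all events and backgate through scatter, singlets and viability.
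- Sections may overstate the number, since eosinophils also express F4/80 and macrophage processes spread widely. Count nucleated cells against a no-primary control.

Regate your existing files today. Then, before the cohort, digest spare wounds for 30, 60 and 90 minutes, using counting beads, and examine the strainer residue under a fluorescence microscope. Plenty of green cells there means poor release, whereas few points to death or handling losses.

If yields stay low, pool two whole wounds per mouse, or take numbers from sections and use flow for phenotype only.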